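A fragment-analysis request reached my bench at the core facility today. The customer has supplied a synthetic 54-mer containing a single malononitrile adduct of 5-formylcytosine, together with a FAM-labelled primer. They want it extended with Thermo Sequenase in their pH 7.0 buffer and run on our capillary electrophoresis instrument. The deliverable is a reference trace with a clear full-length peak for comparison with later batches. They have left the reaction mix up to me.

The capillary will display whatever the polymerase leaves unfinished, just as a gel would, so I need to settle the nucleotides first. Conversion sequencing scores this adduct as T, which makes generous dATP sound sensible. But A and G compete for that position at pH 7.0, and strands that receive A tend to halt. I'd be feeding a cluster of early peaks.

For a rough guide, the share receiving A is 1.7[dATP]/(1.7[dATP] + [dGTP]). That comes to about 60% with equal pools and 30% with fourfold excess dGTP. The factor is borrowed from the related KlenTaq, and it estimates insertion, so I can't treat those numbers as predicted peak areas.

I'll use 37.5 µM dATP against 150 µM dGTP, plus 75 µM each of dCTP and dTTP. Ten microlitres containing 3 pmol primer, 4 pmol template and 2 U enzyme will get two hours at 60 °C before desalting and injection.

Only a few short templates support these conditions. I'll check stalled against full-length peak area and reduce the ratio again if necessary, stopping if dATP starvation produces new peaks.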